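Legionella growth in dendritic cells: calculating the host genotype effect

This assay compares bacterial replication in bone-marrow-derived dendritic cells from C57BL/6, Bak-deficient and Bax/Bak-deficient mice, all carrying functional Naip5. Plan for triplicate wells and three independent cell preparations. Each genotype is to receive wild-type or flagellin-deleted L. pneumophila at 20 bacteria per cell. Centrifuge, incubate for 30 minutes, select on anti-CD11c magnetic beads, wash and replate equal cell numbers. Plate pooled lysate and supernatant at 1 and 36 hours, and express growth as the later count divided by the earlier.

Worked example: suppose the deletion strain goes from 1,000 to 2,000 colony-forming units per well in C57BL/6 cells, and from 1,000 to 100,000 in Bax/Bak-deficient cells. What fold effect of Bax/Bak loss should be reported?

The standard Legionella growth assay was developed in adherent macrophages. It relies on washing away free bacteria without losing host cells, recovering bacteria released later, and using a medium in which Legionella cannot multiply on its own.

Dendritic cells adhere loosely and grow in mixed cultures, so ordinary plate washing could discard them and leave permissive macrophages to dominate. Here, CD11c selection enriches the intended cells and retains them during washing, after which equal numbers are replated. Each genotype also has its own one-hour baseline. Residual free bacteria or contaminating cells would have to differ greatly between preparations to explain a fiftyfold result, and the matched processing and equal starting counts give no reason to expect that.

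Infected dendritic cells also die readily, which would mislead an assay that sampled only surviving, attached cells. Pooling lysate and supernatant recovers viable bacteria from attached, floating and ruptured cells alike. Legionella does not appreciably replicate in ordinary tissue-culture medium, so the increase still represents growth in cells. If early apoptosis ends that growth in C57BL/6 cells, it is part of the genotype effect being measured. Functional Naip5 could mask this effect by triggering pyroptosis in both genotypes, but the deletion strain lacks the flagellin that activates it, and centrifugation compensates for the strain's lost motility.

The calculation therefore stands. Growth is 2,000/1,000, or twofold, in C57BL/6 cells and 100,000/1,000, or a hundredfold, in Bax/Bak-deficient cells. The effect to report is 50-fold greater net growth of flagellin-deleted bacteria between 1 and 36 hours, about 1.7 log10, with combined Bax/Bak loss. The ratio should be calculated for each independent preparation and summarised on the log scale, with the Bak-deficient group showing how much follows from losing Bak alone.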